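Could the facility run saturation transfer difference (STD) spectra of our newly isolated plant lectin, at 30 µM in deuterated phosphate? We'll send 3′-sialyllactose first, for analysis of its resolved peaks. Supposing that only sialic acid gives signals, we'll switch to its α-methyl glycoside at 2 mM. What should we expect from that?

Your switch treats unseen parts as uninvolved. When visibility has requirements of its own, though, real participants get overlooked. Autophagy proteins in drug-treated roots can look soluble while still on membranes, possibly because they are too thinly spread to form bright spots.

Here, visibility requires resolved carbon-bound protons near the protein, and hydroxyl contacts aren't directly seen. You could therefore trim away a galactose that holds the ligand in place.

The glycoside may bind or may give nothing, and the first spectrum cannot say which. Even with its linkage proton silent, galactose can provide nearly a third of the interface and be indispensable for detectable binding. Please send the parent, glycoside and 6′-sialyllactose together for matched runs at 2 mM. Switch if all three bind. If only the parent binds, keep the α2,3-linked galactose.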